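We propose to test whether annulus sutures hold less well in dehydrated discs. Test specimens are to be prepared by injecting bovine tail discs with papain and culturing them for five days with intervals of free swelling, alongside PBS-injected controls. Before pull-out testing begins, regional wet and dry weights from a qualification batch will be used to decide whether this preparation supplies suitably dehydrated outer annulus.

Qualification will include one randomly chosen, uncultured day 0 disc per animal. PBS controls alone could pass an unsuitable preparation, because their outer annulus can swell while papain-treated tissue keeps roughly its fresh water content. As this finding varies from lab to lab, we will check our PBS discs against day 0 first.

Each region's percent water will be reported against both references, accounting for animal and multiple comparisons. Suture testing will proceed with this preparation only if treated outer annulus is demonstrably drier than day 0 tissue.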